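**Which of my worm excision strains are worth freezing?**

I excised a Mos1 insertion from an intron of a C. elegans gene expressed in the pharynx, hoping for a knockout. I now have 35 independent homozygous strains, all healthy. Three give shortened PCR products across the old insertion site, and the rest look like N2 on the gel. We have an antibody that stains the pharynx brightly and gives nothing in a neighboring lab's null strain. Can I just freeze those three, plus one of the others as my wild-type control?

**Best answer**

Stain all 35 before choosing either mutants or controls. An N2-sized band cannot reveal a change of a few bases or anything outside your primers. In flies, a Minos element can leave completely, with every exon intact, and yield a line without detectable protein. The evidence is a single allele, and I don't know whether Mos1 does this, but your antibody lets you check.

Process N2 and the null with every batch, and avoid saturating the images. Subtract background from mean pharyngeal intensity to get S, then calculate (S_strain − S_null)/(S_N2 − S_null). Use the spread among N2 animals to set your cutoff, and retain every reproducibly dim strain.

Next, test those strains for failure to complement the null, comparing them with the corresponding heterozygotes, and try cDNA rescue. Then sequence the entire gene, including introns, against the parental strain and a precise excision. Keep a genetically confirmed allele even if its sequence looks innocent.

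Your control needs normal staining and phenotype too. Otherwise you could end up comparing two mutants.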